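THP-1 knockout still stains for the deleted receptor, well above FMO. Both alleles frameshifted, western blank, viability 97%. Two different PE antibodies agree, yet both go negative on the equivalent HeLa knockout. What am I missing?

You're probably seeing Fc receptor binding. THP-1 cells express CD64 and CD32, while HeLa cells essentially lack Fc gamma receptors, so both antibodies can be clean on HeLa and still stick to a true THP-1 knockout. An FMO can't reveal this because it contains no PE antibody.

I'd consider the causes in this order:

- Fc binding is especially likely with mouse IgG2a, rabbit or human IgG1 antibodies. Block for 15 to 20 minutes with 10% heat-inactivated human AB serum or 100 to 200 µg/mL human IgG, then stain without washing. Retitrate for the best separation between parent and knockout. If background persists, try human IgG together with a commercial Fc blocker such as TruStain FcX, since Fc binding can survive a single blocker. Failing that, use an Fc-silenced antibody or F(ab')2 fragment, and check on the knockout whether it still needs blocking.
- The fluorochrome could contribute, since both antibodies share it. This is mostly a problem with PE-cyanine tandems and less common with plain PE. Try adding a monocyte blocking reagent or using the same clone in BV421.
- Residual protein is least likely, but exon skipping or a downstream start can rescue a frameshift while removing the western epitope. Pursue this only if staining survives the controls, using RT-PCR across the edited exon and a western antibody against another region. If confirmed, delete an essential shared exon with two guides.

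The quickest test is to run parent and knockout THP-1 with no block, one blocker and the combination, including an irrelevant PE antibody matched for isotype and concentration. If that control also stains the knockout, and blocking removes both signals while the parent stays positive, your knockout is fine.

If the result is ambiguous, preincubate separate tubes with a 20- to 50-fold excess of either the unlabeled specific clone or its unlabeled isotype. Competition by both points to Fc binding, by the specific clone alone to a real epitope, and by neither to the dye or general stickiness.

Once this is settled, use the blocked, stained knockout as your negative gate. Recheck it after IFN-γ or PMA treatment, since either can change the background.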